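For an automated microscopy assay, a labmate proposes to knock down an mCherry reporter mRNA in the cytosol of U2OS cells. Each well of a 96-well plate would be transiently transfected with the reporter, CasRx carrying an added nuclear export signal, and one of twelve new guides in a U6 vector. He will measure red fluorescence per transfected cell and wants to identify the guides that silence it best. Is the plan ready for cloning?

The imaging is fine, but the constructs need two changes. The main one is the guide promoter. U6 guides stay mostly nuclear even when CasRx is in the cytosol, so wells could remain bright because the enzyme lacks guide, and usable spacers would be scored as weak. A modified U1 cassette produces capped guides that reach the cytosol, and it improves reporter knockdown in transiently transfected human lines.

He should assemble about 400 bp of human U1 promoter, an adenosine at the transcription start, and the CasRx direct repeat with a 23-nucleotide spacer, followed by U1's own downstream region and 3′ box. The guide takes the place of the whole snRNA body. That removes stem-loop 4 and also the Sm site, which would otherwise call the RNA back to the nucleus.

The second change is to drop the export signal, because it weakens CasRx knockdown. He should use CasRx with no localisation signal at all, clone the twelve spacers and a non-targeting control into U1, and image them in replicate wells.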